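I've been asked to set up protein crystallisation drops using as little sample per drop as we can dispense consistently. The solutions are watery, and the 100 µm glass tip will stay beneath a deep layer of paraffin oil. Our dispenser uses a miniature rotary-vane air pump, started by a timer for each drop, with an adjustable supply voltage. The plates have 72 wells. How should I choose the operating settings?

Evaporation during dispensing is the obvious worry at this scale, but these drops will never be exposed to air.

What concerns me more is that the drive begins at zero each time and achieves nothing until it exceeds some resistance. A sluggish start can make that moment vary, so short commands become unreliable and only longer, more productive ones work. My motor has to accelerate, and the water–oil meniscus supplies the resistance. If I lower the voltage to economise, I may actually spend more protein per well.

With pulsed diaphragm pumps and similar tips, maximum pressure for 10 ms or less gives the smallest repeatable drops, about 25 nL, and gentler settings give about twice that, probably for this reason. For a vane pump, that is only a lead.

I'll therefore begin with spare buffer, full rated voltage, 10 ms and no restrictor, lengthening the pulse if nothing emerges and easing off if it jets. From a working pulse I'll step down by 1–2 ms, sizing five drops each time, until delivery falters. Repeating this at a lower voltage should show whether the hard, brief push wins here too. I'll then recalibrate the winner with the protein solution.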